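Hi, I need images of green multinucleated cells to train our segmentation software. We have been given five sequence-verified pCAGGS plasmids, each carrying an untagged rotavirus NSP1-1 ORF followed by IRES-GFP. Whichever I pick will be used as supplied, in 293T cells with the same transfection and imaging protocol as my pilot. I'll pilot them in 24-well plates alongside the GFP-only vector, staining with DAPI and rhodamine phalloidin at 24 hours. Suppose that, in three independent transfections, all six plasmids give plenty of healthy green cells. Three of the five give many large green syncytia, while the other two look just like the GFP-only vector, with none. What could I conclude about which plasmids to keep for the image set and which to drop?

The pilot uses the same plasmids, cells and protocol as the eventual image set, so it directly tests what each plasmid will deliver. The question is whether anything in the procedure could create false syncytia or hide real ones.

Transfection reagent disturbs membranes as well as delivering DNA, and 293T cells readily clump and occasionally have two nuclei. However, the GFP-only vector gets the same treatment and gives no syncytia, so that background cannot explain many large ones. Phalloidin also outlines cell borders, which helps separate a tight cluster from several DAPI-stained nuclei sharing one cytoplasm.

Fixation and permeabilisation can weaken GFP, and staining washes can lift fragile fused cells. Yet large green syncytia survive those steps with three plasmids, and the other two leave plenty of healthy green cells. Selective loss of every syncytium in three independent transfections seems unlikely, as does simple transfection failure.

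The IRES lets GFP be translated separately from NSP1-1, so green cells do not prove that the viral protein accumulates or reaches the surface. The two negatives might be poorly expressed, might act more slowly, or might need a different host cell. That would matter for a claim that these proteins cannot cause fusion. It does not affect this choice, because the plasmids will be used as supplied under the conditions in which they failed. Tagging them or measuring their expression would not change the selection.

GFP also spreads through fused cytoplasm and may be diluted by untransfected neighbours, but the positives are visibly green under the intended imaging settings.

Given those results, I would keep the three plasmids that produce syncytia and drop the other two as sources of multinucleated cells, with no further experiments. I am very confident in that choice for this protocol. I would record the two as giving no syncytia in 293T cells at 24 hours, leaving their fusion ability elsewhere undecided.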